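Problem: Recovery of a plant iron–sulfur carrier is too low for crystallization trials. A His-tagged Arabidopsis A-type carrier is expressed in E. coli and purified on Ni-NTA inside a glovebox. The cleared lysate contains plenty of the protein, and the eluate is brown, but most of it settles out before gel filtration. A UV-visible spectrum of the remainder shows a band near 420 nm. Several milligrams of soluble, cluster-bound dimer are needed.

Possible cause: The purification atmosphere may not suit this protein. Tightening oxygen exclusion is the usual response, but it does not always help. His-tagged mouse ISCA1 can precipitate anaerobically yet remain soluble in air with a nearly full, transferable [2Fe–2S] cluster. Its paralog ISCA2 does well in a glovebox, so family membership is a poor guide.

Remedy:

1. Divide one cell pellet equally. Purify one half in air and the other anaerobically, keeping both cold and using identical buffers.
2. Remove any precipitate and record UV-visible spectra, with the anaerobic sample sealed. Compare these before considering yield, because oxygen can change a cluster's type or move it to other cysteines while the protein stays loaded. Resolve doubtful cases by Mössbauer or resonance Raman spectroscopy.
3. If the spectra differ, suspect oxygen alteration. Stay anaerobic and try other buffers to improve solubility.
4. If they match, measure soluble protein, iron and sulfide. For one [2Fe–2S] per dimer, occupancy is the smaller of iron and sulfide per monomer. Calculate cluster yield as moles of soluble monomer × occupancy / 2, and adopt the atmosphere that gives more.
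5. If only air gives usable protein, establish the cluster type independently. For example, compare whole-cell Mössbauer spectra of induced and uninduced ⁵⁷Fe-labeled cultures. This reveals the form in E. coli, which may differ from that in the plant.
6. Confirm on a portion that the cluster survives gel filtration and a freeze–thaw before committing the batch.
7. Run any transfer assays anaerobically, whichever purification you choose.

Limits: Results vary between laboratories. The ISCA1 precipitation is an unexplained, qualitative observation on one construct, so let your own divided pellet decide. It gives no reason to expose a cluster already known to be oxygen-sensitive.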